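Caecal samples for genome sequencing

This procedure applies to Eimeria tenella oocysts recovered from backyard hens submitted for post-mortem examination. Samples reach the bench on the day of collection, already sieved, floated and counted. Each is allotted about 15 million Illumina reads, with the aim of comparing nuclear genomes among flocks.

1. Delay extraction for about five weeks, agitating the oocysts in 2% potassium dichromate at about 21°C. Fresh material may give almost no parasite reads, and aging can increase depth dozens of times, probably through contaminant decay.
2. Do not stop or freeze at sporulation. Most improvement comes later, and organellar reads stay minor.
3. Test aliquots weekly by qPCR until nuclear copies per nanogram plateau, because the ideal interval is poorly established.
4. Wash to remove dichromate, bead-beat to open the walls, and extract.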